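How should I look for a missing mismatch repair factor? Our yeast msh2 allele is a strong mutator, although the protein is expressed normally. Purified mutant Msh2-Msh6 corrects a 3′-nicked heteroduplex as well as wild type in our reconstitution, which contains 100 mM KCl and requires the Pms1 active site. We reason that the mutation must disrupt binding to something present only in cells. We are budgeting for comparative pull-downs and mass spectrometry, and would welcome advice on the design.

A normal repair signal arises whenever Msh2-Msh6 triggers enough Mlh1-Pms1 cutting during the incubation, and how easily it does so depends on the buffer. At 100 mM KCl, a mutant with weak activation can keep up completely, although it falls behind at 140 mM. It uses the Pms1 active site all along. Your search assumes that the known proteins cooperate normally, so test that before spending the money.

1. Audit the salt at every stage. Add up each component's concentration times its volume, including protein buffers, and divide by the volume in the tube. Balance any differences.

2. Keep Exo1 limiting, beginning around 0.2 nM for 5 nM DNA, so that a tube without Mlh1-Pms1 repairs very little.

3. Give the DNA, Msh2-Msh6, Mlh1-Pms1, RFC and PCNA a ten-minute head start at 30 °C in ATP, 4–5 mM magnesium and 0.5 mM manganese. Then complete the mixture.

4. Make the comparison that matters most, which is mutant against wild type at totals of both 100 and 140 mM KCl. The upper figure comes from sparse evidence. If it hurts wild type, find the highest intermediate value that does not.

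5. Assay incision for thirty minutes at the matching totals, with no Exo1, RPA or polymerase. Use denaturing electrophoresis and a probe for the nicked strand.

6. Do this at least three times, and express each condition as (mutant − background)/(wild type − background).

If that fraction shrinks as KCl rises, you have a defect among the proteins already in your tube, and it could explain the mutator phenotype without a new factor. I would then examine Mlh1-Pms1 recruitment.

If it holds steady in both assays, pull-downs become more reasonable. First check sliding clamp formation, though, because a mutant lacking it can fail in cells and still activate nicking at the higher salt.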